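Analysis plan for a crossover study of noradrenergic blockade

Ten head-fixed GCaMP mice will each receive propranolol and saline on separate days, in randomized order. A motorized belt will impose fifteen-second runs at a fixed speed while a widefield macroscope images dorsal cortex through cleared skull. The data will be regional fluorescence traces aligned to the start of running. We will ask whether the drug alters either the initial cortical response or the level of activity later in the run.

Comparing drug with saline in GCaMP mice alone cannot answer this question. In head-fixed mice imaged through cleared skull, calcium-insensitive GFP brightens rapidly at running onset and then gradually dims, and we will expect the same on a motorized belt. Drugs can alter this artifact, so it need not cancel when each mouse serves as its own control.

We will therefore enroll three GFP-only mice from the outset, matched for surgery, expression pattern, optics and belt protocol. They will undergo the full crossover with the same dose and timing. Giving them the drug is essential, because untreated controls would miss any change it makes to the artifact.

If surgery permits, both groups will receive glass windows instead. Glass largely removes the rapid component. The gradual decline persists, so the controls will be retained with either preparation.

All recordings will pass through one pipeline. We will calculate ΔF/F against the two seconds of rest before each run and average by mouse, region and treatment. We will plot these averages before and after our usual correction. The early period will be the first second, and the late period will extend from five to fifteen seconds.

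For each period, we will compare corrected GCaMP and GFP responses under each treatment, and then compare the drug-minus-saline differences between groups. Any subtraction of group averages will be presented as approximate, since the groups differ in brightness and background.

Where the GFP and GCaMP effects are comparable, we will withhold conclusions about that period. Our first attempted remedy will be a correction calibrated on GFP recordings and evaluated in GFP mice held out from the fit.

If corrected GFP responses are flat or much smaller in both periods and under both treatments, we will keep the existing correction. We will report a drug effect on calcium wherever the GCaMP difference clearly exceeds the GFP difference.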